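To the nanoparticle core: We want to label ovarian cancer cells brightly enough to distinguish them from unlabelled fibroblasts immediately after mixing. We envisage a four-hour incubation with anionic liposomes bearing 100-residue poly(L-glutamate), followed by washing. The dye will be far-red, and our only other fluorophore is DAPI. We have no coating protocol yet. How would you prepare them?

Spectral overlap is the usual concern, but your two dyes are well separated. More consequential is the unspecified attachment of a polymer to a surface that already binds cells. Anchoring many chains by their tips can mask such a surface, probably beneath a hydrated brush. Your liposomes could then be bright in the tube yet leave cancer cells dim enough to be counted as fibroblasts.

Poly(L-glutamate) can go either way. In one ovarian cancer line, a dense end-graft gives roughly tenfold less association than bare liposomes of similar charge, whereas a layer adsorbed onto poly(L-arginine) gives roughly tenfold more. Each pairing needs its own test, as grafted hyaluronan can actually help uptake in CD44-rich liver cancer cells.

We suggest adsorbing poly(L-arginine), then poly(L-glutamate), and will send bare particles from the same batch. Try both on your line at 1 µg/mL for four hours, with untreated cells for autofluorescence. Correct for particle brightness, and adopt the coating only if it beats bare.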